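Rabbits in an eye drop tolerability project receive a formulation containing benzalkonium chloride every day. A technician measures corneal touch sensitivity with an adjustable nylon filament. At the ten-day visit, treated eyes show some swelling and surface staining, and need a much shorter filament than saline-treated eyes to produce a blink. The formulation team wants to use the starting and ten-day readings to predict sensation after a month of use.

A shorter filament presses harder, so a shorter threshold means less sensation. Let D(t) be treated length minus control length. Acute injury can subtract an amount U(t), while sensitization can add an amount H(t), giving the simple model:

D(t) = H(t) − U(t).

A negative D(10) shows only that U exceeds H on that day. Extrapolating assumes that this balance holds as long as exposure does. If the surface heals while sensitization develops, D can change sign without any change in dose.

Guinea pigs kept on 0.2% benzalkonium chloride and scopolamine behave this way, passing from near-anesthesia around day 10 to hypersensitivity by day 21. The evidence is narrow, and neither those dates nor the reversal can be assumed in rabbits.

It follows that D must be measured over time. Continue exposure in a pilot for at least three weeks, and here for the full month, with veterinary supervision and humane endpoints. Pair thresholds with slit-lamp examinations, perhaps twice weekly, in both groups. If D turns positive as swelling clears, report two phases. Report sustained sensory loss only if D stays negative.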